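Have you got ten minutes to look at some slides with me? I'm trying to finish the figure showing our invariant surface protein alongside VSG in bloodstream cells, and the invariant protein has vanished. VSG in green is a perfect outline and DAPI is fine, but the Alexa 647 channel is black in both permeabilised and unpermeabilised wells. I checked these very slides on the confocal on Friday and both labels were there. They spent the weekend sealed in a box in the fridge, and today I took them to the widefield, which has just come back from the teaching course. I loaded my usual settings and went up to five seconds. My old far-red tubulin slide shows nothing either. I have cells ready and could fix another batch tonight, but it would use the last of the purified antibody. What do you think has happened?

I think it's the widefield's far-red light path, since your old tubulin slide is blank too. Don't fix more cells or use the last antibody tonight.

The course may have left a filter cube swapped or the red LED disabled, and saved settings would still select the same turret position. Put the tubulin slide on, select 647 and look for red light at the specimen from the side. If there's none, check the source and shutter. If it's the wrong colour, check the cube. If it's red, check the emission filter, any infrared-blocking filter before the camera, and display scaling.

Keep your figure slides cold and dark meanwhile. If it isn't a quick fix, ask whoever reassembled the microscope, and take them back to the confocal to finish the figure with Friday's settings.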